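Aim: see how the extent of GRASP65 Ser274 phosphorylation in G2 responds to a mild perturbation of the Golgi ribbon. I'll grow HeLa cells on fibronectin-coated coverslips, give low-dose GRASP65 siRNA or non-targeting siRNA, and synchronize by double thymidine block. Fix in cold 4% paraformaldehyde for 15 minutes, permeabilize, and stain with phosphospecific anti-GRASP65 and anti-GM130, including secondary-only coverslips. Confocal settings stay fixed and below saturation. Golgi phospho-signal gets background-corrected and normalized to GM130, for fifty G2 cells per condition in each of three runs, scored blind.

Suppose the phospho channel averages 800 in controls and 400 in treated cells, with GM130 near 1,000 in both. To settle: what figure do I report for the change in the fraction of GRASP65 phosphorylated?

Follow a treated cell from transfection onward. Within hours its GRASP65 message is being destroyed, and over the days of thymidine blocks and releases, the existing protein turns over or is diluted by growth without being fully replaced. The cell reaches G2 with fewer GRASP65 molecules on its Golgi. Its kinases may phosphorylate exactly the usual proportion of them, yet your antibody will find fewer sites. GM130 is made from a different message and can stay on the Golgi despite partial loss of its binding partner, so its steady value of 1,000 does not tell you how much GRASP65 remains.

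That loss could easily explain the whole result. Your ratio falls from 0.8 to 0.4, and a 50% knockdown, quite ordinary for low-dose siRNA, would produce this with no change in the fraction phosphorylated. If 75% of the protein remained, the fraction would have fallen by a third. If 25% remained, it would have doubled. Even the direction is unknown.

The cell might also lose phosphate during its last minutes, as it leaves the incubator and the fixative penetrates. With prompt fixation, that interval is short and shared by both conditions, so it is unlikely to create a twofold difference.

You therefore cannot report a figure for the fraction from these data. Report that Golgi phospho-GRASP65 signal relative to GM130 fell by 50%, most likely largely because there is less GRASP65. To get the fraction, co-stain the same G2 cells for total GRASP65, using an antibody from another species whose epitope is unaffected by phosphorylation. The relative change is then 0.5 divided by the proportion of total Golgi GRASP65 remaining. An absolute fraction would need a further measurement, such as a Phos-tag blot with an S274A control or calibrated mass spectrometry.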